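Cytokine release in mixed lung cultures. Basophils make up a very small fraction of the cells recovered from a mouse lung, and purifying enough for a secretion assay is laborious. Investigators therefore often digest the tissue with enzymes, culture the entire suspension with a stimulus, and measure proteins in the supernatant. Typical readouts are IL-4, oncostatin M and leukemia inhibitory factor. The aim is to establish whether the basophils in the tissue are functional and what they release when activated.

The outcome depends chiefly on which receptor is engaged. Ba13, an antibody to CD200R3, activates basophils from other sources, yet in lung digests a 1 µg/mL dose can leave all three readouts indistinguishable from controls. Functional cells then appear inert. The reason is unresolved, and expression of the Cd200r3 transcript is no assurance of a response.

Engage FcεRIα with MAR-1 at 1 µg/mL. Use one million cells per well of a 96-well plate in serum-containing DMEM, with parallel isotype and untreated wells. Even naive lung needs neither enrichment nor priming. Sample at 3 hours, when background is low and all three cytokines are raised. Only IL-4 and oncostatin M remain elevated at 24 hours.

Judge activation by the rise in IL-4 over isotype. When MAR-1 succeeds and another stimulus fails, question that stimulus before the cell count or the ELISA. Because MAR-1 also binds some Fcγ receptors, proof of the cellular source requires removing or isolating basophils.

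The evidence for this antibody preference is limited, and laboratories disagree. Verify it side by side when establishing the assay.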